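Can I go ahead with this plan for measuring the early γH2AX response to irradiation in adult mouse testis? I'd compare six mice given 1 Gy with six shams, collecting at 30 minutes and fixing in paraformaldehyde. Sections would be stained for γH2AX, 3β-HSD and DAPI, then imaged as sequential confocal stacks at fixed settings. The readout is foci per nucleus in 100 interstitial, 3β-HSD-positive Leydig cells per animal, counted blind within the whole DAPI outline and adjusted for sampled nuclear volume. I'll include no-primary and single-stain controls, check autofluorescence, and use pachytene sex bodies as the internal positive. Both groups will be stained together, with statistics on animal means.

One gray produces roughly 20 to 40 double-strand breaks in a diploid nucleus, and 30 minutes is near the peak of focus formation. Allowing for early repair and merged spots, perhaps 10 to 20 foci should be visible per complete nucleus. Adult Leydig cells rarely divide, so replication contributes almost nothing, and sham counts should be around one or fewer. The expected signal is therefore about ten times the background or more.

The largest competing signal in testis comes from germ cells, which carry abundant γH2AX without irradiation. That could swamp a whole-tissue measurement, but these cells lie inside the tubules, and scoring only interstitial, 3β-HSD-positive cells in confocal stacks excludes them. Leydig cells have their own autofluorescence from lipid and lipofuscin, but it is cytoplasmic, whereas counting is confined to the DAPI outline. The planned autofluorescence check, single stains and sequential acquisition cover what might spill over. Sex bodies are much brighter than individual foci, which is acceptable because their job is to show that staining worked in both groups.

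Crowding should be modest. A nucleus six or seven micrometres across has a volume of about 150 cubic micrometres, and twenty submicrometre foci occupy only a small part of it. Occasional merging would lower the count slightly without hiding the response. Sectioning will cut through some nuclei, but the volume adjustment accounts for that, and it affects both groups alike.

With 100 cells at around 15 foci each, an irradiated animal contributes some 1,500 foci, making sampling error only a few percent. Differences between mice will probably dominate, so animal means are the right unit, and six per group is ample for an effect this large. Staining together, fixing the settings and counting blind leave little room for a technical bias of comparable size. Go ahead with the plan as written.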